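Read hastily, the weight of solid that calcium chloride brings down from a mild seaweed extract is the yield of alginate, a gelling polysaccharide. But other material precipitates too, and analysis of the sugars and ash can show alginate to be a minor part.

Silicone sheets used to sample pollutants in tissue mislead similarly. They take up fat, whose pollutants get credited to the silicone. Uptake varies between organs, so each sheet needs its own correction. In both cases, a mixed total carries the name of one contributor.

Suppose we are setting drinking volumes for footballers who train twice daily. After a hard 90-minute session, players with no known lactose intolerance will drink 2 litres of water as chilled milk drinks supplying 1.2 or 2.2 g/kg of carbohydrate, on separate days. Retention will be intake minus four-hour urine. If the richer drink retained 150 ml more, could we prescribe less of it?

Retention here is a remainder, and a remainder absorbs everything that was not measured. It corresponds to the seaweed precipitate, with water gained by the body as the alginate and stool water as the unwanted material. Like fat in the sheets, that extra can differ between the things compared. Both figures will be too high, the richer drink's probably more so, and a smaller prescription could leave players short.

After hard exercise, concentrated milk drinks can be malabsorbed even without known lactose intolerance, and the unabsorbed carbohydrate holds water in the bowel. If one player in four passed an extra 700 g stool containing 85% water, the mean loss would be about 150 ml, erasing the advantage.

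The result would therefore show only a saving in urine. Weigh every stool after each drink, multiply by its water fraction, and subtract this along with urine, sweat and respiratory losses. Dry samples to find the fraction, or try 0.75 to 0.90, and leave the prescription unchanged if the ranking flips within that range.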